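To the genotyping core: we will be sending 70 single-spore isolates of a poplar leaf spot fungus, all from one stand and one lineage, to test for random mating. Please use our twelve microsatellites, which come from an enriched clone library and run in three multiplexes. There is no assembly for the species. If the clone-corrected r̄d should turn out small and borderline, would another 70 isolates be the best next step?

Pooling distinct populations is what people generally fear here, but one stand and one lineage make that unlikely. Our question concerns the markers, which will be counted as separate although nobody knows their positions.

Anything recorded twice under different names correlates with itself, and collecting more records only makes that correlation more convincing. A clone library can yield the same stretch of DNA twice. If yours did, the two markers would pass through meiosis together while the permutation test moved them independently. Another 70 isolates could then turn a borderline artefact into a confident rejection of random mating.

This is only a suspicion for your fungus, but published panels can contain overlaps. In the pine pathogen *Lecanosticta acicola*, MD11 is nested in MD1 and MD6 overlaps MD10, leaving ten markers with no more than eight independent loci.

Before collecting again, clone-correct provisionally and run poppr's `pair.ia`. Cross-tabulate the alleles too, looking for a constant size difference between two markers, which suggests one repeat scored twice. From each suspect pair, retain the marker with the more dependable calls. Then return to the full set of isolates, rebuild the genotypes, confirm that their accumulation curve flattens, and clone-correct afresh. Run `ia` with 999 permutations, once with your chosen markers and once with their partners substituted. A few outstanding pairs don't prove linkage, so report their removal as a sensitivity analysis beside the twelve-marker result.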